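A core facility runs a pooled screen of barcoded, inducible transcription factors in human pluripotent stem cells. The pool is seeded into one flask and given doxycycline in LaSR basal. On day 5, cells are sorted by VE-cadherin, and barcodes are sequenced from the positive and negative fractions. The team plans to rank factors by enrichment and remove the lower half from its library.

Ranking from one flask is customary, but it confuses a factor's ability with how well that culture suits it.

**1. Why might an effective factor show little enrichment?**

Its barcode is enriched only if its cells convert. SOX17 can leave nearly all cells VE-cadherin-negative when unpassaged, yet convert almost half after sparse replating. ETV2 can convert about a third in LaSR basal but nearly all in plain DMEM/F12. Deeper sequencing cannot recover conversion that never happened.

**2. What must the team do before removing factors?**

It should divide the pool among LaSR basal, mTeSR and insulin-free, plain DMEM/F12, with matched growth factors and maintenance history. Induction should begin at about 10% confluence, with near-confluent cultures alongside. Each medium needs undisturbed, replated and uninduced arms. For replating, cells are dissociated with Accutase on day 2 and transferred to laminin-511 fragment at about 18,000 cells/cm², plus higher and lower densities, with 5 µM Y-27632 and ongoing doxycycline. Enrichment is then calculated within each arm. Support for replating comes largely from a single SOX17 line, so these comparisons must establish which other factors benefit.

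**3. How should candidates then be refined and confirmed?**

Working with individual factors, the team should try three, four and five days of induction after replating, expecting modest gains, and titrate doxycycline to 500 ng/mL and above. Growth factors follow. For SOX17, 25 ng/mL FGF2 from day 2 chiefly supplies CD31, but is not known to replace passaging. E8 should also be compared with TeSR for maintenance.

VE-cadherin, CD34 and CD31 need separate scores. Yield per starting cell is (positive fraction × cells harvested) ÷ (fraction of day 2 suspension replated × starting cells). Hits need a second line and assays of acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. Removal is reasonable when a verifiably expressed factor remains poor across media, densities and induction lengths.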